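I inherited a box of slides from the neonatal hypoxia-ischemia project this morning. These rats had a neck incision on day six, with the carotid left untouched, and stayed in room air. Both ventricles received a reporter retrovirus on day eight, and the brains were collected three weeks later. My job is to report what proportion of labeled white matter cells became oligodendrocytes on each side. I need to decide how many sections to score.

Will one side need extra sections? It probably would if hypoxia-ischemia had preceded the injection, because that insult kills the dividing progenitors a retrovirus infects, leaving a smaller labeled total behind each percentage. But these pups had intact carotids and breathed room air. Nothing depleted their progenitors, so both sides should have offered the virus similar targets. I will score the same number of matched sections per side, divide labeled oligodendrocytes by all labeled cells, and summarize the proportions by animal as usual.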